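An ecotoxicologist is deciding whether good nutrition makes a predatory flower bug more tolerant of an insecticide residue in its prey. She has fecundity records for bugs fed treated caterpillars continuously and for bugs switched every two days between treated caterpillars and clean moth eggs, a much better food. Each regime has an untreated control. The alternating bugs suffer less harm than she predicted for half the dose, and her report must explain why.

Establish the dose before claiming tolerance. Recently egg-fed bugs can pass two days while barely touching poor prey, so half the time does not mean half the exposure. Multiply the fraction of time on caterpillars, 0.5, by relative consumption during those periods, provisionally 0.3. The dose is then roughly 15% of the continuous one, provided prey are eaten equally completely. That alone could explain the milder harm. The factor has narrow support, so confirm it with prey counts under both regimes, and retain continuous feeding as the worst case.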